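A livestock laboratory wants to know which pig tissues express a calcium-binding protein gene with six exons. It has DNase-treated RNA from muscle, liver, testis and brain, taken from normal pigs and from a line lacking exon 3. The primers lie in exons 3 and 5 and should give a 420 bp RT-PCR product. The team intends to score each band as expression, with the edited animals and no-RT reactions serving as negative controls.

The telling detail is that length alone will identify the product, in a mammal whose genome has not been searched for copies of this gene.

Consider what makes a 420 bp band. Any RNA with both primer sites at the right spacing will do. When a spliced mRNA is reinserted into a chromosome as DNA, the resulting retrocopy inherits those sites, that spacing and every exon junction. If it is transcribed, then:

Band in normal pigs = parental product + copy product.

Deleting exon 3 removes only the first term, so a true knockout can remain positive. Omitting reverse transcriptase removes both terms, so that control cannot separate them. Only sequence differences can, and the procedure follows from this.

1. Find candidates for the second term. Search several pig assemblies with the spliced mRNA for intronless matches, including inside other genes. A cDNA-sized product from genomic DNA also suggests a copy. Absence from expression databases does not prove silence.
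2. Align copies and parent, including untranslated regions. Select a restriction site unique to the parental amplicon, or place primer 3' ends on differences.
3. Run each tissue's product cut and uncut, from both genotypes. Score parental expression by the fragments, which should vanish in knockouts. Digest pure parental product to verify complete cutting. Parent-copy heteroduplexes can resist the enzyme, so uncut intensity does not measure copy abundance.
4. Since several copies can share a band, sequence several clones from any knockout product and match variants to loci to exclude polymerase errors. Parental sequence implies contamination, misgenotyping or incomplete deletion.
5. Confirm that products require reverse transcriptase. Cap-dependent 5' RACE can test whether a copy makes its own capped transcript.
6. Look for exon-skipped parental RNA with primers outside the deletion.

How often copies interfere is not established. If no transcribed copy matches these primers, the knockout lanes should be blank.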